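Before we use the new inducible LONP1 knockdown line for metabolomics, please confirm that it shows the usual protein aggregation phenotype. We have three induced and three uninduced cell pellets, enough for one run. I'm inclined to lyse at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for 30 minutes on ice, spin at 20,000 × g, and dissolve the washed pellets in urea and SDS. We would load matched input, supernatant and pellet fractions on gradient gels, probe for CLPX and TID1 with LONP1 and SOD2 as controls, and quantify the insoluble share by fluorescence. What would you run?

With only one run, I need to be sure that whatever pellets is there because it is insoluble. Too little detergent would leave mitochondria partly intact and mimic aggregation. But 1% Triton is about 10 mg/mL, five times my protein concentration by mass, which should be ample over 30 minutes. SOD2 staying in the supernatant will show that the matrix was released. Much harsher or longer extraction would risk dissolving the aggregates I want to see.

Could the spin miss them? Very small assemblies may stay up at 20,000 × g, so I might underestimate the insoluble share, but I only need a clear difference from uninduced cells. Washing deals with trapped supernatant, and urea with SDS should recover the pellet, which I can confirm by seeing whether the fractions add up to the input. CLPX and TID1 might also simply accumulate when their turnover slows, but measuring the insoluble share keeps me from mistaking abundance for aggregation.

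I am least sure whether LONP1 has been low enough for long enough, since a modest remainder might cope with the load. No lysis change can alter that now, and the LONP1 input lanes will at least show the depth of knockdown if the result is negative.

I'll process all six pellets together exactly as planned. If LONP1 is depleted and CLPX and TID1 shift into the pellet across the induced replicates while SOD2 stays largely soluble, the line goes forward to metabolomics.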